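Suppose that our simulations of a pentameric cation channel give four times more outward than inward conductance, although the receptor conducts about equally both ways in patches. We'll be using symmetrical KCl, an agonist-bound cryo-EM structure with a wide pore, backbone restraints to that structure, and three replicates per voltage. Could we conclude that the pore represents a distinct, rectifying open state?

You would be assigning to one region a property measured across an entire immobilised protein. Transport reflects the worst obstruction anywhere on the route, including obstructions that would vanish if motion were allowed.

Here the candidates are the lateral portals in the extracellular domain. Held too narrow, they undersupply the pore and produce just this inward deficit. Your new state could be an ordinary open pore behind cramped entrances, even if the outward value matches experiment.

Cryo-EM models need the chance to relax before their rectification is interpreted. Run about four 1 µs trajectories without voltage or backbone restraints, keeping the agonist loosely tethered. Once the portal radii and RMSDs are steady, choose two or more representative snapshots with wet pores, before calculating currents. Repeat the voltages with each restrained to itself at 5 kcal/mol/Å². Correction may be only partial, so look for higher inward conductance and a ratio nearer one, which would implicate the deposited geometry.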